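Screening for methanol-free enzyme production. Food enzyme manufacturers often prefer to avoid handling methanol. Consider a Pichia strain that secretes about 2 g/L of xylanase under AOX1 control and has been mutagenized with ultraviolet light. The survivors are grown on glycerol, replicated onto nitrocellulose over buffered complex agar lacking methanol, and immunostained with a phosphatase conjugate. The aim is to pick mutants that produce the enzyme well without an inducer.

Before screening any mutants, stain the unmutated parent at 0 and 1% methanol, with an empty-vector strain as the negative control. Incubate the methanol-free plate separately to exclude vapor, wash off the cells to remove their phosphatases, and develop both membranes equally.

Expect that so strong a parent may be fully dark on both. Picking dark colonies would then recover ordinary survivors. The likely reason is that AOX1 becomes partly derepressed after leaving glycerol, and the membrane collects enough enzyme to saturate the stain. Support for this expectation is limited, which is why the pilot comes first.

If the empty-vector strain also stains, address endogenous phosphatase or nonspecific antibody binding. If only the parent stains without methanol, try a shorter incubation. A glucose plate may also restore contrast, but it needs its own pilot and changes the screen to one for escape from repression.

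Begin screening only when the uninduced parent is pale. Confirm candidates against the parent by Western blotting serial dilutions of supernatants from methanol-free cultures of matched density.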